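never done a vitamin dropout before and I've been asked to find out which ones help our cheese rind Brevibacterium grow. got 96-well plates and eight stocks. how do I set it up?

Compare a defined medium containing all eight vitamins with versions that each lack one. For the base, try mineral salts with trace metals, 0.5% vitamin-free casamino acids, 0.5% sodium lactate and 2% NaCl, buffered to pH 7.2. First check that your strain grows in it with all eight.

Run twelve conditions: all eight, none, the eight dropouts, a rich broth control and an uninoculated blank. Five scattered replicates each will fill the inner 60 wells, leaving the edges for water to limit evaporation. Prepare each mix at 10x, filter sterilize and keep it dark. About 1 mg/L final suits most vitamins, or 10 µg/L for biotin and B12.

Wash the cells twice in vitamin-free base and inoculate 150 µL per well at OD600 0.01. Shake at 25°C and read two or three times daily for about five days, checking for clumps that distort readings. Then transfer 1:100 into the same conditions, because stored vitamins can hide a requirement on the first pass.

Compare growth rate, lag and final density. A dropout that stops growth marks a requirement, while one that slows it marks a helpful vitamin. Confirm hits by adding them back, using a fresh culture. If the no-vitamin wells grow poorly but no single dropout does, try adding vitamins singly and in pairs.

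A vitamin the strain makes for itself may help only away from its optimal temperature. That may not hold for Brevibacterium, so check with a longer run at your ripening temperature before ruling a vitamin out.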